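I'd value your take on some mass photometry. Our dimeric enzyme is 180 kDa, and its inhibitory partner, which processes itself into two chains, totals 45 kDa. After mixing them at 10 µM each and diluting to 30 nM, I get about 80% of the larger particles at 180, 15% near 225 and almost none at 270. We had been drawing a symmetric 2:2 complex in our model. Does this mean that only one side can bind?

No, those numbers are what you'd expect from two independent sites at low occupancy. Only about 8% of your sites are filled, which predicts roughly 85% free dimer, 15% singly bound and 0.6% doubly bound. The 270 kDa species would be nearly invisible even if your model is right.

The likeliest explanation is dissociation on dilution, although too little binding-competent partner would look similar.

1. Hold the enzyme at 10 µM sites and titrate the partner to a two- to fourfold excess. If your 10 µM meant dimers, you only supplied enough to fill half the sites.
2. Measure immediately after dilution and again at 2, 5 and 15 minutes. A shrinking 225 peak shows dissociation, though a fast off-rate could beat your first reading.
3. Check processing by SDS-PAGE, since uncleaved partner may not bind. If occupancy stays low, try briefly crosslinking the concentrated mix with 0.5 to 1 mM BS3 in amine-free buffer, with each protein alone as a control.
4. For a firm stoichiometry, use SEC-MALS with partner in the running buffer, sedimentation velocity or ITC at micromolar concentrations.

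At half occupancy, independent sites give a 1:2:1 ratio of the three peaks. If 225 instead becomes dominant and 270 stays absent with excess partner, you have evidence for one-sided binding. Until then, keep 2:2 as a working model.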